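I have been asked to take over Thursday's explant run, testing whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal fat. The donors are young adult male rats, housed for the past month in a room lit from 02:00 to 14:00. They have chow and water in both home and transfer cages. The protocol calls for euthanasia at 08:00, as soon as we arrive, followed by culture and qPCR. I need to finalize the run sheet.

The lights in that room come on at 02:00, so our 08:00 start falls six hours into the animals' light phase. They have had a month to adjust to that schedule.

An early dissection would worry me if it coincided with lights-on. Perirenal fat taken then can fail to lower LPL in response to angiotensin II, however well the rat has eaten, probably because the relay protein phospholipase C β4 is scarce. Fasting overnight can cause the same failure. Here the tissue comes out in the middle of the light phase, when that protein should be plentiful, and food is never withdrawn. Neither problem applies, so I am keeping the 08:00 start.

My run sheet is as follows.

1. I will begin on schedule, work through the rats in close succession, and write down each time.
2. I will remove the perirenal fat promptly, keep it apart from other fat, and freeze a small piece.
3. I will divide each animal's explants between vehicle and 1 µM angiotensin II, giving them all the same preincubation. That concentration is a reference dose well above what circulates.
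4. I will harvest after 24 hours of treatment, extract RNA, and measure LPL alongside a stable reference gene.
5. I will subtract reference Ct from LPL Ct to get ΔCt, then subtract each rat's vehicle ΔCt from its treated ΔCt to get ΔΔCt.
6. I will test the ΔΔCt values against zero, counting each rat once, and report fold change as 2^(−ΔΔCt) with a confidence interval.

A fold change reliably below one will mean that the hormone suppressed LPL mRNA under these culture conditions. I can confirm Thursday's booking as it stands.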